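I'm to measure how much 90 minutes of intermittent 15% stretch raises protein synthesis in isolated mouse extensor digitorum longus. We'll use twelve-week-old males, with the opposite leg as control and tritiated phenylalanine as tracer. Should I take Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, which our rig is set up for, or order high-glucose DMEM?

I'll be asking living tissue to make more of something while it depends on a short list of ingredients. Fuel can be plentiful while another supply caps production, and then a capable system looks unresponsive.

Fly larvae offer a reminder. They abandon yeast laced with Erwinia bacteria on nutrient agar, but stay put on plain agar, probably because the bacteria need fresh nutrients to make their repellent. Yeast looks like food enough, yet isn't.

My supplemented buffer could be that yeast on plain agar, with new muscle protein as the product that never appears. I would underestimate the response, and might report that there isn't one.

For this muscle the problem is known, though from one laboratory. In that buffer, stretch activates mTOR signaling without detectably raising synthesis, whereas both rise in high-glucose DMEM. A good p70S6K blot therefore couldn't vouch for my bath. DMEM's extra amino acids or vitamins probably explain the difference, but nobody knows which, so I won't improvise a supplement.

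I'll order DMEM, hold it at 37 °C under 95% O₂/5% CO₂, and replace it every 30 minutes. My pilot must show a rise in incorporation itself.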